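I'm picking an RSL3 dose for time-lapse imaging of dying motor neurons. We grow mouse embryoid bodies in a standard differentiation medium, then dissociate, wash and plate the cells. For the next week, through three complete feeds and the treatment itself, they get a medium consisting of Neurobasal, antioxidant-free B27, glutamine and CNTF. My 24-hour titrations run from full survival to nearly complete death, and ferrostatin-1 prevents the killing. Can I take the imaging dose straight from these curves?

Yes, use the curves you have. A titration can mislead when β-mercaptoethanol is present during dosing or carried over into it, because that thiol can shield neurons from RSL3. Experience varies across labs, so people who dose in it should check both conditions. Your treatment recipe has no thiol supplement, and the wash and three feeds will have cleared any used during differentiation.

Express each well as 100 × (treated − blank) / (vehicle − blank), and fit a sigmoid against log dose for each differentiation. Read off the concentration that leaves roughly 10 to 20% viability at 24 hours. That should provide many deaths to film without using far more drug than necessary. Add a dose near the EC50 if you also want to follow survivors.

Keep the medium, cell age and plating density the same on the microscope. Film vehicle wells to reveal any light damage, and include RSL3 with 1 µM ferrostatin-1 as your rescue control. You can book the imaging session without repeating the titration.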